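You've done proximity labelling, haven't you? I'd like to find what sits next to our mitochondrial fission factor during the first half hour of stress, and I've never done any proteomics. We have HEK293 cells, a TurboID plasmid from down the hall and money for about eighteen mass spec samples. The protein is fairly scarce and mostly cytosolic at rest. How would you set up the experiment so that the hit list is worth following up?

I'd compare your fusion with cytosolic TurboID, each with and without stress, using four biological replicates. That makes sixteen samples, leaving two for no-ligase controls.

- Make stable lines with matched, near-endogenous expression, since excess bait swamps the recruited pool. Check that the fusion still reaches mitochondria and supports fission, especially for Drp1, which tolerates tags poorly.
- Add 50 µM biotin for the last 10 to 15 minutes of stress, then wash ice-cold and lyse in RIPA.
- Start with one 15 cm dish per sample, and pilot by streptavidin blot.
- Ask the facility beforehand about on-bead digestion and label-free DIA.

Prioritise proteins that rise with stress for your bait but not the control. If recruitment is strong, outer-membrane TurboID is the better control, because it excludes mitochondrial bystanders.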